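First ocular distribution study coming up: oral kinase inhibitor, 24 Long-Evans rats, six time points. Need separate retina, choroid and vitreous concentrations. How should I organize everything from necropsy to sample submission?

Use four rats per time point, pooling both eyes by tissue for each animal. Pre-label and pre-weigh tubes, stagger dosing, and practice on spare eyes.

At necropsy, collect plasma, then aspirate vitreous (about 6 µL per eye) with a glass capillary before enucleating. Don't freeze whole eyes, since thawing spreads drug between tissues. Fix each in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature, because fresh retina tends to carry pigment, and melanin-bound drug inflates results. Blot, remove the cornea, iris-ciliary body and lens, peel off retina, then RPE-choroid. Clean tools between tissues and record and remove any pigment on retinas. Weigh, snap-freeze and store at −80 °C.

Fixation loss can be small but depends on the drug, so first compare unseparated posterior segments from fixed and fresh fellow eyes of three extra dosed rats.

Ship on dry ice with a manifest of IDs, weights and actual collection times. Agree beforehand with the lab on minimum sample amounts, a recovery check in pigmented tissue, and blank matrix, which will need extra undosed rats.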